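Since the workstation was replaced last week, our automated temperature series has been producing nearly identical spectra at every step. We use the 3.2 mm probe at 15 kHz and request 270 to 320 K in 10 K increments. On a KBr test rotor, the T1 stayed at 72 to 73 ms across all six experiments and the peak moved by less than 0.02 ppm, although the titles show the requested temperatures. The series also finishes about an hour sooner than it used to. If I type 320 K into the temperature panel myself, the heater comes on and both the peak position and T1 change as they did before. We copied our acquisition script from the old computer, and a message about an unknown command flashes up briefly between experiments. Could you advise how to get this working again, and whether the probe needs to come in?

The probe doesn't need to come in, since manual heating works. Your script is almost certainly calling a temperature command that the new workstation doesn't recognise. The missing hour fits six skipped ten-minute equilibration waits, and 50 K should have moved the 79Br peak by about 1.25 ppm.

Most likely, a helper macro was left on the old computer. Find the unknown command in the error log, or run the script's temperature lines individually, then search the old disk or backup for that name. If you find it, copy it into the new user macro directory and check the search path. If it was a built-in command, the new software may have renamed it, so substitute the current equivalent or use the vendor's temperature series routine. Failing that, send the script and error text to software support, and set temperatures manually meanwhile.

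Test on KBr at 300 and 320 K, allowing ten minutes at each. The peak should move about 0.5 ppm to lower frequency and T1 should shorten. Then check 270 K, which also tests the cooling.

Have the script record the sensor reading and stop if it misses the target, because the titles only repeat your request. Treat every automated series since the swap as having run at one temperature, and repeat those you need.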